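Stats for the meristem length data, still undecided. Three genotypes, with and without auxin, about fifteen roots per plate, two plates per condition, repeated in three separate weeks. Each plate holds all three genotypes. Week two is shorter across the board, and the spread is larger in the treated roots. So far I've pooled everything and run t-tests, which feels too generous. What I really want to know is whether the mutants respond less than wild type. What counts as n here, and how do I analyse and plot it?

Your n for the auxin treatment is the plate, giving six per treatment across three independent weeks. Roots are subsamples, so pooled t-tests overstate your evidence. This is a split-plot design, and your question is the genotype by treatment interaction.

1. Log-transform the lengths, so that you compare proportional responses. Check the residuals, and if treated roots remain more variable, allow separate variances in nlme.
2. Average the logs for each genotype on each plate, giving 36 values.
3. In R, with lmerTest, fit `lmer(mean_log ~ genotype * treatment + week + (1 | plate))`. Make week a factor and give every plate a unique ID. Week absorbs the shorter second run, so keep those data.
4. Use emmeans to compare each mutant's auxin response with the wild type's, with Holm correction for the two comparisons. Report ratios and 95% confidence intervals. A significant response in wild type but not in a mutant does not itself show a difference.
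5. Plot faint individual roots with plate means on top, coloured by week. Add a panel showing treated length as a percentage of control for each genotype, with one point per week.

If the mutant's difference from wild type varies noticeably between weeks, analyse the weekly log ratios instead, paired by week with n = 3. More weeks will then help more than more roots.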